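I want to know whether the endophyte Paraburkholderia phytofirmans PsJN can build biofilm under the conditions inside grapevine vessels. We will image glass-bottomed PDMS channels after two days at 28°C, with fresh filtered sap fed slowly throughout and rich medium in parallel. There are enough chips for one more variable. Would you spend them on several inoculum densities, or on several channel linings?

The usual fear is that the cells will exhaust so dilute a medium, but your continuous feed keeps renewing it. I am more concerned that the model resembles the habitat in its fluid and differs in its walls. A cell has to grip before it can build, and a material that it grips in one liquid may give little purchase in another. Such a model can end up reporting its own shortcomings as the organism's.

Your channels offer glass and silicone where a vine offers a cellulose-rich wall. A xylem bacterium can make plenty of biofilm in rich medium yet little in sap on bare surfaces, probably because that wall is missing. If PsJN behaves this way, every density could give a nearly empty channel, and you might wrongly decide that it lives unattached in the plant. For PsJN this is only a suspicion, which comparing surfaces would test.

So vary the lining. Dissolve carboxymethyl cellulose–dopamine conjugate in water at 20 mg/mL, add 20 µL of 1 M NaOH per mL, leave it in the channels overnight at 37°C, and rinse three times. Confirm the layer with Calcofluor White on a spare chip. Run coated and bare channels in both liquids at the same inoculum and flow, each with a cell-free blank, and image at least ten fields per condition. If the bare surface is limiting, coverage in sap should rise in the coated channels.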